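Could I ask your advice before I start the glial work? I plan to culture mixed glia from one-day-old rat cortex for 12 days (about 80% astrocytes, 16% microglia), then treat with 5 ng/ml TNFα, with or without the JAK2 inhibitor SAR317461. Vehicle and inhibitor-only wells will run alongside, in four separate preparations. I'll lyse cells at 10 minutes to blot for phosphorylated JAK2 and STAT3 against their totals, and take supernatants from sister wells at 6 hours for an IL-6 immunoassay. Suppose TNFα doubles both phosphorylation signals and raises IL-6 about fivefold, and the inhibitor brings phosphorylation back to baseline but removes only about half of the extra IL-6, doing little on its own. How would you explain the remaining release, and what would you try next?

My first thought is whether the leftover IL-6 could be leaking from injured cells. That would need substantial damage and a store of IL-6 to release. But 5 ng/ml TNFα for 6 hours is an ordinary stimulus that primary glia tolerate well, and they make IL-6 on demand, with little stored. Injury is therefore a poor explanation for a fivefold rise.

So what else is signalling? TNF receptor 1 activates IKK and NF-κB, which drives IL-6 transcription directly, and p38, which helps stabilise the message. Neither needs JAK2. Your inhibitor would take IL-6 from about five times baseline to about three, while abolishing the induced phosphorylation and doing little alone. That is what I'd expect if JAK2–STAT3 supplied only part of the drive. The blot describes the first 10 minutes, so I'd include a later phospho-STAT3 sample in the next round to confirm that the block lasts through the collection period.

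Then I'd give TNFα with an IKK inhibitor such as BMS-345541, alone and combined with SAR317461, and do the same with a p38 inhibitor. Follow IκBα loss and phospho-p38 at 10 to 30 minutes, and IL-6 at 6 hours. The pathways may cooperate, so their effects needn't add neatly.

The remaining release is most likely JAK2-independent TNFα signalling, chiefly through NF-κB, and I'd try combined IKK and JAK2 inhibition first, expecting IL-6 to fall close to baseline.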